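How much does a band of plausible size prove?

A disordered protein secreted by yeast may be clipped by proteases and also decorated with sugars. The sugars slow it in a gel and conceal the missing length, so a fragment passes for the whole protein. Evidence for both ends is needed to tell them apart.

In a polyploid plant, an insertion may interrupt both copies of a gene. Primers meant to detect the intact gene can then amplify an equally long stretch of a related locus, so that one copy seems untouched. Sequencing the product reveals the substitution.

In each case a band's position lets one molecule pass for another, and only a second property distinguishes them.

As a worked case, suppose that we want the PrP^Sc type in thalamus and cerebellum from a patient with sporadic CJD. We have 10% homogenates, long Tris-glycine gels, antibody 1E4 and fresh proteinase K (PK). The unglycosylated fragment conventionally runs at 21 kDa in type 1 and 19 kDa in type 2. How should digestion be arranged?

A digest likewise contains several related molecules, and mobility cannot say which one formed a band. The genuine type 2 fragment stands where the whole protein and the intact gene stood. What imitates it has to be learned by observation, so far from very few brains. At 5–10 µg/ml PK, 1E4 can show a 19 kDa band from type 1 or from PK-sensitive abnormal PrP, probably by favoring a shorter, weakly resistant fragment. Underdigestion can thus err downward and produce a false type 2, however long the gel.

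The useful second property here is resistance to the enzyme. Treat equal aliquots with 0, 5, 10, 25, 50 and 100 µg/ml for one hour at 37 °C, including both known types and non-CJD brain, and probe with 1E4 and 3F4. Read only where the controls behave, normally from 50 µg/ml. A lasting 19 kDa band seen by both antibodies supports type 2, and one replaced by 21 kDa supports type 1. If the signal fades near 25 µg/ml and 3F4 shows nothing, assign neither and investigate PK-sensitive PrP^Sc.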